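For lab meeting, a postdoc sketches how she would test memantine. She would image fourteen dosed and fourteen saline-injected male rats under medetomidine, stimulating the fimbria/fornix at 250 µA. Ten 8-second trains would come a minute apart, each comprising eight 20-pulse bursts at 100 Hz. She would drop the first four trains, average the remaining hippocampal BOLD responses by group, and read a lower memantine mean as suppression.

Sessions from this rat preparation come in two forms: roughly half have a first response that stays high long after the train, and those also respond more to late trains. Dropping the early trains therefore removes the clearest sign of the split while leaving its effect on her mean. Memantine would look suppressive if its group simply drew fewer such sessions.

She should keep the full recordings and, working from coded files, overlay stimulated-side dorsal hippocampal traces normalized to their initial baselines. Each gets classed by whether it settles before the second train, and the counts for both groups go in the report.

Her late window can stay. She should compute 100 × (signal / baseline − 1) from each train's preceding 12 seconds, average trains five to ten per session, and compare classes among saline rats. Near-identical values justify pooling. Otherwise, including when numbers are inconclusive, she should test memantine within a class, expecting about seven rats per group. Because the drug might itself alter class membership, she should present the full-group comparison with it.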